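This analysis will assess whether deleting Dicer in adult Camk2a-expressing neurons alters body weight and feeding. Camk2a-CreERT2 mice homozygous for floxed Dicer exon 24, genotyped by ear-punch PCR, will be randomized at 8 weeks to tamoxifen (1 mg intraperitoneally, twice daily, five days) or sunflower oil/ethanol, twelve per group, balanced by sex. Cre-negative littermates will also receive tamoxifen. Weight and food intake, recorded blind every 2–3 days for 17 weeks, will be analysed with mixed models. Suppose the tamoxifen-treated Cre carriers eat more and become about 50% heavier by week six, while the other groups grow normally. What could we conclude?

Your two control groups cover the main alternatives. Tamoxifen can disturb feeding and weight, but it usually causes transient loss, and your Cre-negative littermates receive the same dose and grow normally. Likewise, the vehicle-treated carriers show that the transgene, the floxed allele and any leaky recombination do not produce the phenotype by themselves.

The remaining possibility is an effect of activated Cre independent of Dicer, since you have no tamoxifen-treated Cre carriers with wild-type Dicer. To explain your result, a five-day induction would have to damage feeding circuits enough to add 50% to body weight. That is much less plausible than an effect of losing an enzyme needed to make most microRNAs. Ear-punch PCR establishes genotype only, so showing recombination in brain tissue would be useful confirmation.

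You can reasonably conclude that inducing Dicer deletion in adult Camk2a-expressing neurons causes increased feeding and marked weight gain by week six. The experiment does not identify the responsible brain region or microRNAs, distinguish altered neuronal function from neuronal loss, or show that overeating accounts for all the gain. Your remaining eleven weeks will show whether the effect persists.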